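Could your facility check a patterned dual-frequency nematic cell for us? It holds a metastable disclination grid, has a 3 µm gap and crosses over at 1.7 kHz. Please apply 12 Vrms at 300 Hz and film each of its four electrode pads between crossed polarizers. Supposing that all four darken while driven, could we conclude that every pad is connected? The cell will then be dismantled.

Yes. This resembles an attempt to clear a trapped texture by realigning the bulk, which can leave the old structure able to recover. With these grids, low-frequency drive alone can let patches return after switch-off, and that misleads anyone who needs a clean resting state.

Your question, though, is answered while the voltage is on. A pad darkens because the field reaches it and stands the director upright, and lines that come back later can't alter that. We'll apply the 300 Hz drive just as you ask, with no frequency sweep, and compare each pad before and during it.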